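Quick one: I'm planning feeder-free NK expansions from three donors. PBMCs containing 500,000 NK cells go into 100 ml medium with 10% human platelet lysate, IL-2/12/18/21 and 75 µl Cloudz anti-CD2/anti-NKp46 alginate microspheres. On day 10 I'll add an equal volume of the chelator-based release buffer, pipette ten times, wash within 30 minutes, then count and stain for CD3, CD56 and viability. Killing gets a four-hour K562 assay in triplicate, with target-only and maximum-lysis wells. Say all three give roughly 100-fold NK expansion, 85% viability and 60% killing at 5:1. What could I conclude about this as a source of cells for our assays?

I start with what the killing assay sees, which is K562 death from any cause. The target-only wells account for spontaneous death, but these cultures begin as PBMCs, so could cytokine-activated T cells be doing the killing? K562 has very little HLA class I and is highly NK-sensitive, while T cells generally kill it much less efficiently in four hours. Without functional NK cells, I'd expect low lysis at 5:1, well short of 60%. The CD3 stain will also show how many T cells remain.

Could leftover microspheres inflate the count? Chelation dissolves calcium alginate, and residual fragments shouldn't pass as viable CD3-negative, CD56-positive lymphocytes. Going from 500,000 to about 50 million NK cells is far beyond a plausible debris error. Chelator carryover should be slight after washing, and it would suppress calcium-dependent perforin killing, so it can't readily explain a positive result.

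I'd conclude that this is a workable feeder-free source of viable, cytotoxic NK cells, giving roughly 50 million per culture in ten days across the three donors tested. I'd report NK purity and whether 5:1 refers to NK cells or total cells, and deplete CD3 cells if a downstream assay needs a pure population. These are cytokine-activated cells, so they won't represent resting NK cells, but I'd go ahead and use them as effectors.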